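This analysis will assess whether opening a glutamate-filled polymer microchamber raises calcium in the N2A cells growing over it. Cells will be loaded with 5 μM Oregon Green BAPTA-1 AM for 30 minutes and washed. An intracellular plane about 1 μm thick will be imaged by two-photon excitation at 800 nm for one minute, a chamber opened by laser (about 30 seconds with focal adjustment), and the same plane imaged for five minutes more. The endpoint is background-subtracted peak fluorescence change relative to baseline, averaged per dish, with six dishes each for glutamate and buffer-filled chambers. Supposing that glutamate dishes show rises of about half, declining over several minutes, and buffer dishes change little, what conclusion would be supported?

I start with the glutamate, which leaves the opened chamber, reaches the overlying cells and is diluted into the bath. A small molecule diffuses across tens of micrometres in roughly a second, so the strongest stimulus may pass during the 30 seconds spent opening and refocusing. I could therefore miss the true calcium peak. That would make the measured rise too small, but it would not create one. A decline over minutes is plausible given continued escape of cargo and the cells' own calcium handling.

Next I follow the calcium to the dye. It could enter through a membrane injured by the laser or by the chamber rupturing, especially in a cell directly above. To explain the result, though, injury would have to produce a rise of about half in the glutamate dishes alone. Buffer chambers undergo the same opening and change little, so I can set that aside.

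Finally I follow the fluorescence to the number. This is a single-wavelength indicator in a thin plane, so returning to a slightly different depth could change brightness without any change in calcium. However, focus errors should affect both groups, and would tend to give steps in either direction instead of consistent rises that decay. Bleaching and dye loss lower the signal, and any upward bias from picking a peak also applies to the buffer dishes. None of these is likely to approach the observed difference.

I would conclude that opening glutamate-filled chambers produces a transient rise in intracellular calcium in the overlying N2A cells, attributable to the released contents and not to the opening procedure. The roughly 50% figure is a fluorescence change, possibly an underestimate of the peak, and does not mean that calcium concentration rose by 50%. Identifying a receptor or the source of the calcium would take further experiments, but the stated question is answered.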